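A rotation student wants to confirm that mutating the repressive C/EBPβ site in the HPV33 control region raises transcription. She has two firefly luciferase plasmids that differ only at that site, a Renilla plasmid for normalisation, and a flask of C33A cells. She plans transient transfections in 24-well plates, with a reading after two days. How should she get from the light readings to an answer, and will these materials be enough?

Start with what produces the light. A well's firefly signal, after background subtraction, is roughly F = k × t × a, where t is the amount of DNA delivered, a is the activity of the control region in these cells, and k is a detection constant. The Renilla signal is roughly R = c × t, where c is another constant. Dividing F by R removes delivery, and dividing the mutant's F/R by the wild type's removes the constants. What remains is Q = a(mutant)/a(wild type).

Both activities belong to the cells used, so no normalisation can recover an effect that those cells do not show. That matters for the activating C/EBPβ site of HPV33 or HPV18, whose mutation gives a Q near one quarter in HeLa but near one in C33A. Someone studying that site should run a responsive line alongside C33A before judging it.

The student's mutation, however, is in the repressive site, and it modestly raises activity in C33A. Her question does not involve the activating site, so she can proceed in the ordinary way.

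1. Transfect equal amounts of each firefly plasmid into triplicate wells, with the same amount of Renilla plasmid throughout. Keep untransfected wells for background.
2. Subtract background, calculate F/R for each well, and average the wells for each construct.
3. Calculate Q for that transfection and take its base-2 logarithm, so that rises and falls are on the same scale.
4. Do this on three separate days. Findings with these reporters are not the same in every lab, and these runs let her check the rise in her own cultures.
5. Use the mean and scatter of those values to fix the size of the confirming experiment, counting each day as one replicate.
6. In that experiment, calculate the mean log Q and its 95% confidence interval. An interval wholly above zero confirms the rise.

She should keep C33A as her only line and plan her replicates for a modest increase.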